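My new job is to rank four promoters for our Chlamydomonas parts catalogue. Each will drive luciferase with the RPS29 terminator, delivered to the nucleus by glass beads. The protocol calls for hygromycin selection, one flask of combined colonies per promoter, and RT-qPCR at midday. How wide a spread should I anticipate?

Each flask blends contributors I won't have examined. If most give nothing, a fixed background can outweigh the rest and make unlike samples read alike.

My resistant colonies could well be mostly non-expressers, and RPS29 can yield fewer expressers than PSAD. So the spread may be falsely narrow, and I'd catalogue different promoters as equivalent. RT-qPCR on such pools can miss what luciferase detects. Dilution is only the likely explanation, and other labs' experience is mixed, so I need my own count.

I'll assay 160 random clones per promoter, correcting for parental signal and chlorophyll. If few light up, RNA will come from the five brightest of each, grown separately, retested and mixed in equal cell numbers. Should one promoter fall short of five, I'll enlarge all four screens equally. Each catalogue entry will list top-clone mRNA, fraction expressing and unselected pool activity.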